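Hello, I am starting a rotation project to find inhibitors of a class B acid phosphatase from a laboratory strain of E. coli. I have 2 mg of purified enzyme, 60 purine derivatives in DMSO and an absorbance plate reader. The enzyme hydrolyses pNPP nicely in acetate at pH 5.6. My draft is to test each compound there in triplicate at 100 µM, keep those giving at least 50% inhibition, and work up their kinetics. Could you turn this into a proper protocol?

Make one major change, which is to screen the whole collection at pH 8 as well. Inhibition that looks marginal at the acidic optimum can be several times stronger in mild alkali, and even a stimulator can become an inhibitor. Your draft would lose both kinds.

Begin with two buffers, 50 mM sodium acetate at pH 5.6 and phosphate-free Tris at pH 8. Supplement both with 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. If you have a particular physiological or crystallisation pH in mind, make that too.

Next, try 15 nM enzyme with 1 mM pNPP and identify the linear period for each buffer. Weak activity calls for a longer incubation or extra enzyme, and is no reason to omit a condition.

Now screen all 60 at 100 µM in each buffer, with matched DMSO controls. Include 1 mM for potentially weak ligands when solubility allows. At set times, mix 60 µL of reaction with 100 µL of 3 M NaOH, then measure absorbance at 405 nm. Without this quench, pH itself alters the colour.

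After subtracting enzyme-free blanks, calculate activity as compound rate divided by DMSO rate at the same pH. Replace your 50% cutoff with reproducible inhibition beyond control scatter at any one pH. Record which pH, never pool them, and drop a compound only if it fails everywhere. If anything stimulates, titrate it across pH and examine the construct using tag-free enzyme and size-exclusion chromatography.

Finally, do your kinetics where each hit inhibits. Vary substrate concentration S and inhibitor concentration I, fit v = Vmax·S/[Km(1 + I/Ki) + S], and compare noncompetitive and mixed models. Determine Km at each pH, as changing Km changes apparent potency. Verify with a different buffer and favour that pH afterwards.

Outright reversal is only thinly documented, so let your paired results show whether it applies to these purines.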